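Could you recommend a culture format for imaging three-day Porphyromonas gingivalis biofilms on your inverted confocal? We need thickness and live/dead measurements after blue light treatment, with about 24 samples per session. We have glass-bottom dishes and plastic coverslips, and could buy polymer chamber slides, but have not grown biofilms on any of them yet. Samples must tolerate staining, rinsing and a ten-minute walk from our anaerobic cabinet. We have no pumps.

I would buy eight-well chamber slides with a tissue culture treated, #1.5 polymer coverslip bottom. You can grow, treat and image in place without pumps, and four slides cover 24 samples plus controls.

1. Coat with sterile clarified saliva for one to two hours at 37°C. Pilot one slide first, comparing coated and uncoated wells.
2. Reduce the slides overnight in the cabinet, then add 300 µL of culture at OD600 0.01 in BHI with yeast extract, 5 µg/mL haemin and 1 µg/mL menadione, reducing the medium for 48 hours beforehand. Start this low because heavier inocula can give less attached P. gingivalis biofilm. The best density may vary with strain and surface, so include 0.003, 0.01, 0.03 and 0.1 in your pilot and choose by what remains after rinsing.
3. Grow in a humid box, gently replacing half the medium daily.
4. Irradiate in reduced saline, keeping dark controls on a separate slide because light scatters between wells.
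5. Stain with SYTO 9 and propidium iodide for 15 minutes, then rinse once without draining completely. Include an ethanol-killed control.
6. Carry the slides in a dark, airtight box with an anaerobic sachet, staggering staining so that each spends similar time in air.
7. Take three to five stacks per well at 1 µm steps, ideally with a water immersion objective.

Your glass-bottom dishes are better if each sample needs its own light dose, though 24 are slow to handle. Skip the plastic coverslips, which often autofluoresce. Confirm killing with colony counts, since the stain only reports membrane damage.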